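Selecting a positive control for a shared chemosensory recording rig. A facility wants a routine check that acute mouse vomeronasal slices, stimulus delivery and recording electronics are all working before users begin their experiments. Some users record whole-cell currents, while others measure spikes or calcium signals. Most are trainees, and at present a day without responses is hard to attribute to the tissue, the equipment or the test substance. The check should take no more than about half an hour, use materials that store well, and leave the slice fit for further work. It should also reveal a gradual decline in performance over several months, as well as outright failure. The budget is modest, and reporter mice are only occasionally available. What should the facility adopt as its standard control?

Adopt a three-step check of bath solution, pooled mouse urine at 1:100, and a brief pulse of 50 mM potassium, all through the users' delivery line. Urine tests transduction, which potassium bypasses. Collect one large pool from both sexes, filter it and store single-use aliquots at −80 °C.

Start with two minutes on a model cell to test the electronics and a dye puff to confirm flow. Then give three 5 to 10 second urine pulses a minute or two apart, followed by potassium and ten minutes of washing. Calcium imaging of a preloaded wild-type slice is the best readout because it samples many cells at once. Without imaging, use multiunit or loose-patch spikes. Avoid a whole-cell pass criterion, since normal urine currents are only a few picoamps and most neurons won't respond. Estradiol 3,17-disulfate (E1050) at 10 nM can give much larger currents, but in too few cells for a half-hour check.

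If the electronics and flow pass, no potassium response implicates the tissue or dye loading. Potassium responses alone suggest damaged dendrites or bad urine, provided enough cells were sampled. If both work, suspect the test substance or rare receptors.

Chart responder fraction, amplitude and latency, setting limits from the first 10 to 20 good preparations, and overlap old and new urine batches. A sulfated steroid mix at about 10 µM each, from frozen stocks, is better when consistency over years matters or users are studying urine itself.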